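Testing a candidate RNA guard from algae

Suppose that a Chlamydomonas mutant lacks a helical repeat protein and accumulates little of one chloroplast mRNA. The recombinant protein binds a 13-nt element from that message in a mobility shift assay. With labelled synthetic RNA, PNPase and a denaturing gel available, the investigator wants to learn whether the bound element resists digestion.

Design the first substrate to stop 0–1 nt beyond the element, with a 3′ hydroxyl. Measure the fraction remaining full length relative to a protein-only reaction, using BSA and nonbinding RNA controls. Adding a loading tail seems natural, but PNPase that has started on a tail may continue through the bound element and give a false negative. Map boundaries separately, trying Dis3 on tailed RNA. Support for this precaution is limited and varies between laboratories, so compare both substrates with your own protein.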